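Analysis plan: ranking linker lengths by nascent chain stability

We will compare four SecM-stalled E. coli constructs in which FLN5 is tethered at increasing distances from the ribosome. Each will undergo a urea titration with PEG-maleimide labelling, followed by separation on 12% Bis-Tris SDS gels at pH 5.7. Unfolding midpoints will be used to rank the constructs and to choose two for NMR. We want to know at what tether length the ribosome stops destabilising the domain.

Band intensities will be measured with boxes positioned individually in every lane. Intermediate urea makes the peptidyl-tRNA of such complexes run lower despite SDS, so fixed boxes could lose signal, bias the midpoints and misorder the constructs.

After labelling is quenched, part of each sample will be digested with RNase A and run beside the untreated part. This timing keeps chain release from affecting the folding readout, and the untreated part preserves the distinction between bound and released chains. Untreated bands must run above digested bands, or we will check for failed digestion or prior tRNA loss. A dip removed by digestion will be assigned to the tRNA and will not count as cleavage or unfolding. Uneven digested bands will prompt checks of digestion, proteolysis and the gel.

We will calculate labelled / (labelled + unlabelled) for the peptidyl-tRNA, a measurement the shift does not hinder in practice. Because ribosomes dissociate at high urea, fits will stop below about 3 M unless integrity is separately verified. We will rank constructs by the midpoints those fits determine.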